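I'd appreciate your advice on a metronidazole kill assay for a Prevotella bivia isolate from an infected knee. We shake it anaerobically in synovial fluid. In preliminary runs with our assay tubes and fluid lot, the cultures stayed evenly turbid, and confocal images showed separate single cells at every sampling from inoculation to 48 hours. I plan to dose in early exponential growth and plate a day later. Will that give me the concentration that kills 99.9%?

Bacteria that aggregate in joint fluid form larger clusters as incubation continues, so the hour of dosing determines what the drug meets. Shaken S. aureus, for instance, typically reaches 5–30 µm at about 6 hours and forms visible clumps by about 9. With that organism, you would schedule treatment by size and test both forms.

Your isolate remains as single cells in the very tubes and fluid you will use. There is no aggregate size to choose, so go ahead with your plan.

1. Grow cultures to early exponential phase and count parallel tubes immediately before treatment.
2. Add a twofold metronidazole series, keeping drug-free and sterile controls and maintaining anaerobic conditions.
3. After 24 hours, wash or dilute samples to limit drug carryover, and plate enough volume to detect a thousandfold reduction.
4. Report the lowest concentration leaving no more than 0.1% of the count at dosing, and repeat with independent cultures.

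Aggregation findings do not always transfer between laboratories or strains, so look under the microscope again if you change the isolate, vessel or fluid lot.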